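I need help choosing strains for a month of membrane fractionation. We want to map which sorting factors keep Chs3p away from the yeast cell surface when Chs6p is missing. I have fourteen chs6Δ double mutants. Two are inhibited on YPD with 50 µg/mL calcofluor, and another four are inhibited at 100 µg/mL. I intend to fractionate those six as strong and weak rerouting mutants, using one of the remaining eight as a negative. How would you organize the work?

Rebuild the shortlist before running gradients. Your four weak hits may simply tolerate dye poorly, since 100 µg/mL on YPD can inhibit trafficking mutants without extra chitin. Your intended negative could also be a partial suppressor, which YPD can conceal.

1. Retest all fourteen on synthetic complete agar containing 70 mM potassium phosphate, pH 7.0, and 50 µg/mL calcofluor. The buffer keeps the dye dissolved, and this medium can expose modest restoration, possibly because cells make more chitin on it.
2. Include wild type, chs6Δ and its apl2Δ, apl6Δ and apl1Δ derivatives. These three are the strong, weak and nonspecific controls. The approach rests on few mutants in one background, so first find the lowest dose that reveals the weak control and spares the nonspecific one.
3. Compare tenfold dilutions with dye-free plates after two and three days at 30°C. Keep reproducibly inhibited strains, even those resistant on YPD.
4. Measure chitin in candidates and doubtful negatives.
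5. Fractionate strains with confirmed increases to test whether Chs3p reaches the surface, using chs6Δ itself as the negative.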